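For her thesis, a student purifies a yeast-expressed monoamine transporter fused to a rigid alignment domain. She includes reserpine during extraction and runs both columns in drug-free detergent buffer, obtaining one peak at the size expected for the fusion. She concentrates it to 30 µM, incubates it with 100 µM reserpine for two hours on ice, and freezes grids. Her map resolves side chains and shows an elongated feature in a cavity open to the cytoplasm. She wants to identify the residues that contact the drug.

Question 1. Does the preparation give her reason to doubt the ordinary reading that this feature is reserpine?

Answer. It does not. Such doubt arises when an inhibitor's only contact with the protein comes before drug-free purification, since even very tight binding in membranes may fail to yield an occupied site. Her purified protein received more than a threefold molar excess directly before freezing, and reserpine can bind without a proton gradient. Her peak also has the expected size, so nothing suggests a captured host complex. She can proceed with the map she has.

Question 2. How should she get from that map to a list of contacts?

Answer. She should first fit and refine the transporter, checking the sequence register and the side chains lining the cavity. Next she should generate restraints for reserpine, place it in the unexplained density, and try the plausible orientations. She should then refine protein and ligand together in real space and retain the pose that fits without strain or clashes. Finally, she should list residues within about 4 Å of the ligand. Donor and acceptor atoms roughly 2.5–3.5 Å apart are candidate hydrogen bonds if their geometry is suitable.

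Question 3. What should she verify before reporting the result?

Answer. Routine ligand validation is sufficient. She should confirm that the feature appears in both half maps, inspect its local resolution, and make sure that reserpine explains its shape better than detergent or lipid does. Success in loading purified transporters varies between laboratories, so her own density is the check that counts. If it passes, she can report a reserpine-bound, cytoplasm-open structure and its contacts, marking any poorly resolved portion of the drug as uncertain.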